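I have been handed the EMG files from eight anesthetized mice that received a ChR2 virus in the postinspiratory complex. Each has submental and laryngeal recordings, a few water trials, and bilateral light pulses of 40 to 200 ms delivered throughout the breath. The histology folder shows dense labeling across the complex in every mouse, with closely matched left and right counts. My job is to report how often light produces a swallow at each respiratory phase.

I should use our usual three scores, which are swallow, laryngeal activation and no response, and pool the results across mice.

The thing that would make me hesitate is sparse, lopsided expression. Light may then recruit both muscle groups without coordinating them, so that the larynx peaks first and the bursts last only as long as the pulse. Such events need their own category, or they inflate the swallow count. But these sections show plentiful labeling on both sides in all eight animals, so I have no poorly transfected subgroup to separate.

I will take each mouse's water trials as its reference. A light response counts as a swallow when the submental peak leads and the activity runs its course regardless of pulse length. It can be smaller than a water swallow. Mainly laryngeal activity that follows the pulse counts as laryngeal activation. Then I will bin trials by phase at light onset, divide swallows by pulses in each bin for each mouse, and average the eight curves.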